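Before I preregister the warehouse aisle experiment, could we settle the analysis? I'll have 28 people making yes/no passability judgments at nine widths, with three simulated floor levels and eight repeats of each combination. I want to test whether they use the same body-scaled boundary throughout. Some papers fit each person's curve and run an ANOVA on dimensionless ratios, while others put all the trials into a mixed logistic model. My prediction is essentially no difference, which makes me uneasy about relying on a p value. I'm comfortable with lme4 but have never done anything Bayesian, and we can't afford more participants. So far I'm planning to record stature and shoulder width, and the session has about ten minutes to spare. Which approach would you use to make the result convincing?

I'd use the mixed logistic model with an equivalence test on the boundaries. That can support "essentially no difference" without anything Bayesian.

1. Spend the spare minutes on practice and measuring eye height in the test posture, both physical and subjective. After the judgments, have people set a line to their apparent eye level six times per floor, half from above and half from below. Record its simulated height above the floor at the opening.

2. Specify the ratio. Eye height scaling predicts constant critical width over eye height, so critical width over shoulder width should shift with the floor. Perceived eye level can rise with the floor, so the geometric ratio may change even if people are scaling. Subjective scaling is still a hypothesis, so register both ratios and name one as primary.

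3. In glmer, fit yes ~ ratio * floor + (ratio + floor | person), with a binomial family, ratio centred and floor categorical. Preregister dropping random correlations if it won't converge.

4. Derive each floor's 50% point, and use bootMer for 90% intervals on the three pairwise differences. Claim equivalence only if all fall within your margin. I'd start at 5% of baseline, provided that is well below the shift expected if people ignore the floor.

5. Simulate power first. With 28 people, one comparison has about 80% power when the margin is 0.6 standard deviations of the paired differences, and passing all three needs more room. If power is poor, use the remaining minutes for trials near the boundary.

Register individual curve fits with paired equivalence tests as your fallback. With 72 trials per curve, they should agree closely.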